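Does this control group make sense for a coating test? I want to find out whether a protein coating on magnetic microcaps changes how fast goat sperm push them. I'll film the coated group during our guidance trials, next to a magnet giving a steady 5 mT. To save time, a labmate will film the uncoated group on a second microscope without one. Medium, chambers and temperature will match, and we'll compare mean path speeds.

Your groups differ in field as well as coating, so you could credit the coating with something the magnet did. In capped bull sperm, a static field of 5–10 mT by itself raises path speed roughly 1.6-fold. Matching beat frequencies wouldn't reassure me either, since those cells cover more distance per beat without beating noticeably more often.

Whether your goat cells follow suit needs checking, so don't just divide the coated speeds by 1.6. Take about ten swimmers from each group and record each with the field off, on and off again. Film three seconds at 500 frames per second, smooth positions over about 0.1 seconds, and calculate both path speed and straight-line progress. Comparing within a cell shows what the field does, and the final recording reveals whether the cell was simply changing over time.

For the coating question, film both groups on the guidance microscope at the same 5 mT position, and judge the coating from that comparison.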